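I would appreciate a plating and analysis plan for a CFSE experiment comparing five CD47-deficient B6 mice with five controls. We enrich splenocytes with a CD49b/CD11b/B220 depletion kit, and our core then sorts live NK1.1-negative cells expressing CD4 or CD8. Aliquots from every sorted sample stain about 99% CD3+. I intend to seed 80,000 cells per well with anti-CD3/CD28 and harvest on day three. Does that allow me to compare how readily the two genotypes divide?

Yes, you can seed equal counts and analyze the cultures in the standard way.

This comparison runs into trouble when the product of the depletion kit goes straight into culture. Immature NK cells without CD49b, CD11b or B220 pass through, and CD47-deficient spleens supply more of them. They take the place of T cells in the count and then divide alongside them. Your sort, however, requires CD4 or CD8 and rejects NK1.1. That excludes both these NK cells and any precursors negative for all three markers, and your CD3 results confirm matching purity. You need no further depletion or seeding correction.

1. Wash the sorted cells and count the viable ones. Keep the time between sorting and plating similar for both genotypes.
2. Reserve some unlabeled cells to measure autofluorescence. Label the rest at the same cell density, CFSE concentration and incubation time, then quench with serum-containing medium and wash.
3. Recount, since labeling loses cells, and seed 80,000 live cells per well in triplicate.
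4. Give both genotypes the same anti-CD3/CD28 stimulation on the same plate. Include labeled, unstimulated wells from each mouse to locate the undivided peak.
5. On day three, stain for viability, CD4 and CD8. Keep NK1.1 from your sort panel as a simple confirmation, and acquire everything with the same settings and proper compensation controls.
6. Gate live singlets, leaving the scatter gate wide enough for blasts. Record the fraction with diluted CFSE for CD4+ and CD8+ cells separately, along with viability.
7. Average the replicate wells for each animal and compare the genotypes with five values per group, reporting the difference and its confidence interval.

You can interpret a difference in these cultures as a difference between the sorted T-cell populations.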